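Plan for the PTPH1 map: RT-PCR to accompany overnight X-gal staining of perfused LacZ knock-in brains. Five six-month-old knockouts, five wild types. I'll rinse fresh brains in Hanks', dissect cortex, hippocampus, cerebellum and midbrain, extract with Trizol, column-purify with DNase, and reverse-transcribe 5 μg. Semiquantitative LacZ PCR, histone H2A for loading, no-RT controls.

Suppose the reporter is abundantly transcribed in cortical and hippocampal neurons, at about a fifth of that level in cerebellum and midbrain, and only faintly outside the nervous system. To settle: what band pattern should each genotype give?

Knockouts should give a LacZ band in all four regions, strong in cortex and hippocampus and weaker in cerebellum and midbrain. Wild types should give no LacZ band anywhere. H2A should be about even across regions and genotypes, and the no-RT lanes should be blank.

The knock-in puts LacZ under the PTPH1 promoter, so its transcript follows the activity of that locus. Wild types have no LacZ sequence to amplify, and their H2A bands will show that the cDNA was good.

The brains for RNA are only rinsed, whereas those for X-gal are perfused, so some blood will remain in the PCR samples. Could it add signal? It would need to carry substantial reporter RNA, but blood makes up only a few percent of brain volume at most, and expression outside the nervous system is faint. Its contribution will be negligible beside even the cerebellar and midbrain signal, so rinsing is sufficient.

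A fivefold difference corresponds to roughly two to three PCR cycles, so I'll compare bands while amplification is still exponential and normalise each to H2A. The weaker regions should then show roughly a fifth of the cortical and hippocampal signal, with the exact ratio depending on how much of each dissected piece is expressing tissue. The same ranking should recur across the five knockouts and broadly match the X-gal map, which will show which cells are responsible.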